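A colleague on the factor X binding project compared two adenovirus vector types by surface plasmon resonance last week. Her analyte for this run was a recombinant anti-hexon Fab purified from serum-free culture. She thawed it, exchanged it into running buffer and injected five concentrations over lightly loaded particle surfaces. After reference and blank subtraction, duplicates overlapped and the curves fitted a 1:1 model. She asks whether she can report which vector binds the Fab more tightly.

Her preparation was appropriate, and she can report the comparison. A shared stock becomes suspect in this assay when it is plasma-derived factor X, whose traces of active Xa can interfere with particular adenovirus types. That reagent calls for GGACK inhibition and dialysis before use. She injected a recombinant Fab made without serum, so there was no route for Xa to enter, and the treatment would add nothing. She should calculate KD = koff/kon from each global fit, give the uncertainties, and read a clearly lower value as tighter binding.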